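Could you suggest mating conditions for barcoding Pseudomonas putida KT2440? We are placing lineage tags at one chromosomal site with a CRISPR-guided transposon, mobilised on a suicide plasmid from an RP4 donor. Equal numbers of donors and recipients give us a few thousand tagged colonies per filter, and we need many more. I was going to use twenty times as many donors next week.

A tagged colony requires a recipient that both acquired the transposon and survived the mating. Standard suicide plasmids provide no entry exclusion, so extra donors keep engaging cells that already have the DNA and can kill them. Your increase could therefore cost you barcodes.

1. Clone RP4 trbK inside the transposon, with a promoter and ribosome-binding site that work in P. putida. It limits repeat mating only if it reaches the recipient.
2. Remove or methylate any recipient restriction sites so that the DNA lasts long enough to be expressed.
3. Test both plasmids in triplicate at 1:1, 10:1 and 20:1, fixing recipient input and duration.
4. Counterselect donors, then count total and tagged recipients. Divide the totals by a donor-free control to obtain survival.
5. Choose the condition giving the most tagged cells per filter, and confirm diversity by sequencing barcodes.

Protection is uncertain in your species and above 10:1, so let this pilot decide. If losses persist, use fewer donors or shorter matings. Since retained trbK could affect lineage fitness, also try it in the backbone, where protection is unproven and should be temporary.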